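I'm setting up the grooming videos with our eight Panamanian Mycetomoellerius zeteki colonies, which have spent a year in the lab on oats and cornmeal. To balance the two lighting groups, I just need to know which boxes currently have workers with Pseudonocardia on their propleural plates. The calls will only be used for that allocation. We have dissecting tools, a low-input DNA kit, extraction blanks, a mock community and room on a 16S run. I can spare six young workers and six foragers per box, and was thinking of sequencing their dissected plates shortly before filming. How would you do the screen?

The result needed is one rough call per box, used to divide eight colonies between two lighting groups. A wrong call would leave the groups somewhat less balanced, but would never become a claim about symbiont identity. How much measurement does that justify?

It justifies enough to establish the genus and its location, since those define what you want to balance. White growth under a microscope could be another actinobacterium, and a whole-ant extract would mix cuticle with gut. Sequencing dissected plates answers both questions, and you already have the materials and room on a run.

Does the year in the lab matter? The ants may have gained or lost bacteria, so they might not represent wild colonies. But you are filming these boxes as they are now, and Pseudonocardia picked up in the lab counts just as much as any brought from Panama. Sampling shortly before filming captures that state, and taking both young workers and foragers allows for changes with age.

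I would go ahead as you propose. Dissect the plates from six young workers and six foragers per box, extract with the low-input kit, and sequence alongside the blanks and mock community. Call a box positive when Pseudonocardia stands clearly above the blanks, then randomly divide the positive and negative boxes as evenly as possible, four boxes to each lighting group.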